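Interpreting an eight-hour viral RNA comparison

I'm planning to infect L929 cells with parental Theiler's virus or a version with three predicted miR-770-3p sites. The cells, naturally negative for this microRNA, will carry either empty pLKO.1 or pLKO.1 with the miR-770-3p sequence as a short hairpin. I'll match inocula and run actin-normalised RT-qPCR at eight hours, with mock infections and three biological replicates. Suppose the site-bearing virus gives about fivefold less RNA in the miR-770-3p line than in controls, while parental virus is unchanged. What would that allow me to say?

My first thought is whether the added sites simply make the virus less fit. That could lower its RNA in both lines, but the fivefold difference compares the same virus with and without the hairpin, so a general fitness cost largely cancels.

Next I wonder whether hairpin expression makes the cells less permissive, through interferon induction or off-target silencing, or shifts actin. Any of these would have to produce a fivefold change for one virus while leaving its nearly identical parent untouched. With matched inocula and unchanged parental RNA, I find that unlikely.

I also consider whether eight hours is too early, leaving mostly inoculum RNA to measure. Theiler's virus replicates substantially in L929 cells by then, so new RNA should dominate. Residual input would tend to shrink the difference, and would not create a selective one.

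I would therefore conclude that the expressed miR-770-3p sequence reduces viral RNA accumulation about fivefold, in a manner dependent on the introduced target sequence, within roughly one replication cycle. Direct recognition of the viral RNA by the small RNA is much the likeliest explanation. I would describe it as an effect of ectopic expression, since natural miR-770-3p levels in other cells may be lower. The result would not tell me which of the three sites matter, whether RNA destruction or reduced translation comes first, or whether infectious yield falls by the same factor.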